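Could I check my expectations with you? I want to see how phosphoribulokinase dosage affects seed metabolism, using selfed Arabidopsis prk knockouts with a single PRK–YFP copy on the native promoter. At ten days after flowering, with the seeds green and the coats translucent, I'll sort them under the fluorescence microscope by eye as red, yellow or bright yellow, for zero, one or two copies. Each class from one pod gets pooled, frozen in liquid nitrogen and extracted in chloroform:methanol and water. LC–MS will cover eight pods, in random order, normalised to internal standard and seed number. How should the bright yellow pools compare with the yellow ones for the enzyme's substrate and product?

I first wonder whether brightness really tracks dosage. Siblings in one pod share their age and maternal coat genotype, so attenuation and chlorophyll background should be similar in the two yellow classes. Some will be misjudged, but swapping a fifth of each pool would still preserve 60% of the difference. Erasing it would take nearly random sorting. Counts near 1:2:1 and a few measured images would be reassuring.

What else differs? The yellow pool will contain about twice as many seeds, and one internal standard may not cancel differing ion suppression, so I would match extraction volume to seed number. These metabolites also turn over quickly, so I would keep illumination and time to freezing brief and equal. Neither should overturn a comparison handled that way.

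I expect bright yellow pools to contain more ribulose 1,5-bisphosphate per seed, with similar or somewhat less ribulose 5-phosphate, giving a higher product-to-substrate ratio within pods. I would not expect a strict doubling, because PRK is regulated and Rubisco consumes its product. The substrate change may be undetectable, since it equilibrates with other pentose phosphates that often co-elute. The red pools should show the clearest contrast, with very little product.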